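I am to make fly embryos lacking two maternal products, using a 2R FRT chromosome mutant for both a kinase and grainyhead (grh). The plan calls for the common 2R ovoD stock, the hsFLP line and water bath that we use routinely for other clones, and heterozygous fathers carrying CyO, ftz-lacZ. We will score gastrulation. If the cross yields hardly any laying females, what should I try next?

Most people would suspect weak clone induction, but this flippase and bath serve us routinely. What I haven't verified is that the borrowed stock has working copies of my two genes. Established lines can lack things unrelated to their usual job, and the resulting failure looks like the experimenter's. HepG2 liver cancer cells have almost no RNA for the enzyme NSD1, so a fruitless attempt to silence it can be misread as poor transfection.

Here I could similarly blame my technique, or decide that the double mutant is too sick. But the common 2R ovoD chromosome is lethal over grh alleles, probably through an insertion in grh, and I expect that to hold with the kinase mutation alongside.

So I'll count adults from an unshocked cross. If the expected non-balancer third is absent, I'll switch to ubi-GFP on the same FRT, shock larvae at 37°C for one to two hours on two successive days, and pick the resulting females' GFP-negative embryos by hand before fixing. The fathers must carry no GFP. Their ftz-lacZ may also escape detection without maternal grh, so missing stripes won't establish that an embryo is a zygotic double mutant.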